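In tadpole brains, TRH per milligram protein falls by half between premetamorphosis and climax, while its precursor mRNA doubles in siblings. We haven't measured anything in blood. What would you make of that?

My first guess is that the TRH neurons are more active at climax, making more precursor and releasing peptide faster than they replace it. Content is only the balance of production, release and breakdown, so falling stores with rising message is a familiar pattern. Your data fit that interpretation, but they don't yet demonstrate release.

Check the denominators first, since you may already have the numbers. The brain is remodeled during metamorphosis, and if total protein doubled, TRH per brain hasn't fallen at all. Recalculate per brain, and make sure the mRNA rise holds against two or three reference genes that are stable across stages. Also spike extracts from both stages to check recovery, particularly as amphibian brain TRH generally rises through metamorphosis.

If the fall survives, the main alternative is that precursor is being made but not fully processed, since most TRH antisera need the mature, amidated peptide. Accumulation of the glycine-extended intermediate would support that. The two changes could also be in different cells, because much TRH lies outside the hypothalamus. Faster breakdown within the tissue is possible, but I'd put it last.

Next time, I'd collect premetamorphic, prometamorphic and climax animals, six to eight samples per stage, and separate the hypothalamus from the remaining brain, keeping the median eminence and pituitary consistent. Check that they're intact before extraction, since losing these small, terminal-rich parts more often at one stage could mimic release while barely changing total protein. Pair staining with in situ hybridization in a few more. Depleted terminals with strongly expressing cell bodies would favor release. The more direct test is to incubate explants with peptidase inhibitors and measure basal and potassium-evoked release as a fraction of content.

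I wouldn't start with blood. TRH is short-lived there, and frog skin can contain enough to swamp any contribution from the brain. Nor would I conclude that TRH is driving the thyroid surge, since CRH is the main stimulus for TSH release in tadpoles. Your change could instead be a response to thyroid hormone, which a few days of T3 treatment in premetamorphic animals would test.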